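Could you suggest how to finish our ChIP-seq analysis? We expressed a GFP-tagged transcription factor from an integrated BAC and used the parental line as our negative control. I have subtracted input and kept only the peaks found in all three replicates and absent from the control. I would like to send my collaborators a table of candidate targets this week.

First, look up the BAC's full genomic coordinates and set aside every peak between its ends, however strong. Transgene reads map there, and the added copies probably inflate whatever background survives subtraction. The parental line lacks those copies and all three replicates share them, so neither safeguard protects you. This one stretch can supply a sizable share of your calls.

Next, derive the motif from peaks elsewhere. Reinstate an excluded peak only on separate evidence, such as a strong, locally uncommon motif match at a clear summit. Then build your table, reporting the interval and listing its other peaks as unresolved.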